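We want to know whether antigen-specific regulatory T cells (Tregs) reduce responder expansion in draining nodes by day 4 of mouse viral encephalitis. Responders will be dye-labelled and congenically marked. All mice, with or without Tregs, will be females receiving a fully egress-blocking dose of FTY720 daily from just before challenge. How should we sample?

Counting what sits in one place can misstate production whenever groups differ in how much escapes. Ordinarily, divided responders leave control nodes while Tregs appear to detain them. One harvest can then reverse the answer, so you would follow node, spleen and brain over consecutive days.

That distortion requires an open exit, and your FTY720 closes it in both groups. Responders born in the node stay there to be counted.

A single day 4 harvest of draining nodes will therefore serve. Take about five mice per group, count live responders absolutely, and compare dye profiles. Fewer responders with less dilution would support suppression under your conditions.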